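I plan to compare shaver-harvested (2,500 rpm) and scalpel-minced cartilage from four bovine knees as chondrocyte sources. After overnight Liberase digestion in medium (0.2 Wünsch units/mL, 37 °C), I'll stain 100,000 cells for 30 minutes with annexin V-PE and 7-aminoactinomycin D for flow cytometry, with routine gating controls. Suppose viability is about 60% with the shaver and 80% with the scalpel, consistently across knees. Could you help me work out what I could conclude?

Annexin V reports accessible phosphatidylserine, and 7-aminoactinomycin D reports a leaky membrane. Viability here is therefore the double-negative fraction of the cells recovered after digestion.

One concern is that overnight digestion itself injures cells and makes them bind annexin V. If the two harvesting methods were equally gentle, however, the same enzyme treatment should lower both values similarly. To create the gap, it would have to damage an extra quarter of the otherwise viable cells in the shaver arm alone. Finer fragments could release cells earlier and expose them for longer, but this is a modest enzyme dose in medium, and chondrocytes routinely tolerate overnight isolation. Direct injury from cutting, shear and suction is the likelier cause. Even if shaving partly acts by sensitising cells to digestion, that is a real disadvantage for a source of isolated cells.

A second concern is what gets counted. Membrane debris can bind annexin V, and shaving may produce more of it, but most is much smaller than a chondrocyte and is removed by ordinary straining and scatter gating. It is unlikely to supply twenty percentage points. Conversely, cells destroyed at harvest may disintegrate overnight and never be recorded. That would flatter both percentages, probably more so for the harsher method, and so would tend to understate the difference.

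The supported conclusion is that, under this protocol, shaving at 2,500 rpm gives a chondrocyte suspension with lower viability than scalpel mincing, about 60% against 80%, most likely through greater mechanical injury. The scalpel is the better source on that measure. The figures describe isolated cells, so they do not give survival within undigested fragments, establish apoptosis as the mode of death, or show matrix-forming ability. Recording tissue mass and total cell recovery would add viable cells per gram, which is the other useful number when choosing a source.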